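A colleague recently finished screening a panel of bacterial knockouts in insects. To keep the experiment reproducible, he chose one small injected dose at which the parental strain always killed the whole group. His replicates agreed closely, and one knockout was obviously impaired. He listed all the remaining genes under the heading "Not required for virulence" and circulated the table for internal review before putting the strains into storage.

The impaired knockout deserves follow-up, but the heading goes too far. Choosing a dose for guaranteed killing favors negative results, since mere dozens of cells can be overwhelming. Neither tight replicates nor one dramatic hit shows that subtler losses would have registered.

The apparently normal strains need another round. He should make serial threefold reductions of the parent, locate roughly 90–95% mortality, and rerun the panel there and one step higher, with upward of 50 animals per group. Observation must last long enough to capture delayed deaths. Colony counts should confirm equal dosing, and exp(−m), the fraction left uninfected at mean dose m, should be far below the surviving fraction.

Each knockout then gets a log-rank comparison with its concurrent parent at each dose, reported with survival times and endpoint survival. New hits need independent repeats and preferably complementation. How often this uncovers missed genes is not well established, and the rerun will answer that for his panel. Meanwhile, the heading should be "No difference detected at the dose tested."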